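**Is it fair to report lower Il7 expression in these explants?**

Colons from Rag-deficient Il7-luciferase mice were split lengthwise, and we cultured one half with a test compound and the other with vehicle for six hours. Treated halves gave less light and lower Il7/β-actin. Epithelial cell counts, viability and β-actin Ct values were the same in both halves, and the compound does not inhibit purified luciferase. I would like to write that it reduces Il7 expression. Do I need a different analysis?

**Best answer:** The standard reading is that less light means less expression, and its weakness is that light also depends on how many producers are present. That matters when lymphopenic mice receive T cells. Over two to three months, the cells consume IL-7 and epithelial overgrowth recedes, dimming the colon. Normalization largely cancels that loss, while apparent relief of IL-7 receptor-dependent repression can raise Il7/β-actin. Labs differ on that outcome, so anyone doing transfers should check it against their own cell counts.

Your halves have equal epithelial counts after just six hours, and you added no IL-7-consuming cells. The fold change in producer number is one, so dividing by it changes nothing. The usual interpretation stands.

Calculate the treated-to-vehicle light ratio for each mouse and test the log ratios against zero. For qPCR, compare paired ΔCt values and report 2^(−ΔΔCt), provided both assays amplify with near-complete efficiency. Treat each mouse as one replicate and give confidence intervals.

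You can write that the compound lowers Il7 reporter activity and mRNA in colon explants. A claim about IL-7 protein would need a separate measurement.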